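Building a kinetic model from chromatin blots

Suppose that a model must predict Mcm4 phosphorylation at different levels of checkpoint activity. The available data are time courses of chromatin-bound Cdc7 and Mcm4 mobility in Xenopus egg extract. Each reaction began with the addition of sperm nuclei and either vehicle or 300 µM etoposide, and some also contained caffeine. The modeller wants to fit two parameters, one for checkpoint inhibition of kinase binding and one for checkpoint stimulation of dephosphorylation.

The etoposide was present while the sperm were decondensing. It then traps topoisomerase II, restricts nuclear growth and lowers Cdc7 binding without checkpoint involvement, so the fit would exaggerate checkpoint control. Even caffeine-reversible Mcm4 dephosphorylation probably becomes visible only because the normal excess of Cdc7 has been lost.

Fit instead to reactions dosed about 30 minutes after sperm, with nuclear formation confirmed. For time-zero data, enter measured Cdc7 as a separate input. Evidence across laboratories is mixed, so first compare nuclear size and Cdc7 after early and late dosing, with and without caffeine.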